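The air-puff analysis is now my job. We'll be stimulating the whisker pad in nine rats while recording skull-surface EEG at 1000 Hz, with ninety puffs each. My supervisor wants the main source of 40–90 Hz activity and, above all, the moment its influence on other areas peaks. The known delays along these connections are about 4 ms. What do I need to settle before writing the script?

The sampling rate matters most. If I give a General Linear Kalman Filter all trials at once at 1000 Hz with ordinary constants, the driver won't stand out from its nearest rival, however good the fit looks. Normally I'd fit trials individually and average, but that costs timing accuracy, which is our priority. Our 4 ms delays still span two samples at 500 Hz, where joint fitting recovers the driver with a plausible latency. I'll therefore antialias, downsample to 500 Hz, fit jointly with two lags and both constants at 0.03, and compute squared partial directed coherence.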